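On a quick reading, I'd have taken every pika call or dropping as proof of an occupied plot. But calls carry from outside and old droppings get judged fresh, so small errors add up over repeated surveys and inflate occupancy.

My reading on RNA alignment was similar. Slightly mismatched reads get split between nearby repeated sequences, creating splice junctions that never existed. In both fields, a large supply of unremarkable material keeps feeding false discoveries to a trusting detector.

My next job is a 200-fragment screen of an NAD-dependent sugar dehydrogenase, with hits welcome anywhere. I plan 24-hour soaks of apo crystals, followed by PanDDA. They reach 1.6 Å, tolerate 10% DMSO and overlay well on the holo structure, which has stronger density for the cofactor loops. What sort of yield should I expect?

My detector flags anything unlike the average crystal, so I must ask what an unbound crystal would give. That is my empty plot, and shifting loops are my stray calls or mismatched reads. I should expect plenty of events, quite possibly mostly false, obscuring real binders despite the resolution.

The ecologist and bioinformatician correct their analyses, but I can steady the material itself. I'll co-crystallize with saturating NAD, 5 mM for protein at 20 mg/ml, surrendering a pocket whose ligands would probably be unselective. I'll check that NAD survives a mock soak, then look for recurring loop events in about 40 solvent-only crystals before using the library.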